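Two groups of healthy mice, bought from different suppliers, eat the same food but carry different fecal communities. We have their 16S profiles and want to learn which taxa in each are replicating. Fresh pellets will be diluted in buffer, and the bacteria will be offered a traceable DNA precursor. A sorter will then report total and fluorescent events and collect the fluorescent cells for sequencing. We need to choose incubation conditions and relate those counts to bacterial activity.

Incubate the cells anaerobically in a 1:1 mixture of fecal supernatant and reduced brain heart infusion containing hemin, using 20 µM EdU for three hours at 37°C. The reason follows from how a positive event arises.

Let aᵢ be taxon i's share of the incubated cells, rᵢ(m) its fraction replicating in medium m, and dᵢ the probability that a replicating cell incorporates detectable EdU. After subtracting the clicked no-EdU background, the labeled fraction is approximately

f = Σ aᵢ rᵢ(m) dᵢ.

In diluted supernatant alone, f is essentially zero, probably because r collapses. Collection time is target count ÷ (f × event rate × recovery), so no practical booking compensates. Half broth brings f near its pure-broth value. That evidence comes from one laboratory, so verify it against pure broth for each supplier.

Taxon i makes up aᵢ rᵢ(m) dᵢ/f of the true positives. Dividing by aᵢ, obtained by sequencing the incubated community, gives its enrichment, rᵢ(m) dᵢ/f.

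Because this depends on m, it describes replication potential in the mixture rather than replication in the gut. Because dᵢ can be near zero, a missing taxon may still be growing.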